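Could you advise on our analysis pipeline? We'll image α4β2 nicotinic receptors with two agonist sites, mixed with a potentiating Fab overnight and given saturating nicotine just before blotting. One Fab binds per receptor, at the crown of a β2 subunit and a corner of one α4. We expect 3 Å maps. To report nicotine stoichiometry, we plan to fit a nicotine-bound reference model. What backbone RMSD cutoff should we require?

Your sample will spend the night being coaxed toward its liganded shape with no ligand present. Wherever something else can produce that shape, shape stops being evidence of binding. If the change also seals the site, it may actually hinder binding afterwards.

The α4 that your Fab touches supplies loop C to one nicotine pocket. That loop might already be down when nicotine arrives, so an excellent fit could have you reporting two molecules where there is one. Even agreement within 0.5 Å wouldn't distinguish them.

Limited evidence from a GABAA receptor suggests that a potentiator given first can close a distant pocket on the subunit it contacts and keep agonist out. Whether your Fab does so needs checking, and no cutoff will tell you. Delete nicotine from the template, refine without symmetry, and contour until it is strong at the uncontacted α4. Judge the contacted site at that threshold, provided its side chains are comparably resolved. Also freeze a matched sample that receives nicotine before Fab, noting the incubation times. If the site fills only in that sample, slow entry is the likely explanation, and the nicotine-first map is the one from which to report full occupancy.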